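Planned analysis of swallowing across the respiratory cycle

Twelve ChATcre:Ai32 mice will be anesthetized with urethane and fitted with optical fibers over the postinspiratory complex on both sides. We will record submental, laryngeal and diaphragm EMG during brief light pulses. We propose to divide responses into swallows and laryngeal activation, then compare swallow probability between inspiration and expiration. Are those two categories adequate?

Use the two usual categories as proposed. A third, ambiguous category is needed when reduced, uneven viral ChR2 expression yields responses that peak in the laryngeal muscles first and lengthen with the pulse. ChATcre:Ai32 mice express ChR2 genetically, without a virus, and the standard division holds in them. We will therefore score the stereotyped, submental-first events as swallows and the graded responses that follow the light as laryngeal activation. For each respiratory phase, we will divide swallows by pulses delivered and compare those proportions within animals.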